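Rat fat is cultured to find out how hormones control its genes. Angiotensin II lowers lipoprotein lipase mRNA in visceral fat collected midway through the light period. Take the fat at lights-on, or from a fasted animal, and it seems unresponsive, probably because a signalling protein is then scarce.

Now consider probiotic E. coli, whose safety is checked by seeing whether blood serum kills them. A strain that dies after growth in rich broth can multiply in serum after growth in glucose minimal medium. The mechanism is unknown. In both cases, something settled before the assay looks like a fixed property of the material.

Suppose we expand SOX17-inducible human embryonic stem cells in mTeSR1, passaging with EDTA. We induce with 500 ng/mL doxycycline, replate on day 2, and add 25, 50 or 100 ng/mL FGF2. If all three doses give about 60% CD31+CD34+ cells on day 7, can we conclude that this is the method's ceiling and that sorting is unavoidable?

All three doses are tried on cells with one upbringing, and a state established beforehand can limit the response to every one of them. Our weeks in mTeSR1 are the rat's last hours, or the bacterium's broth. We risk underestimating the method and paying for needless sorting.

Those examples tell us where to look, but they cannot choose our medium. That takes a particular fact: cells adapted to albumin-free E8 reach about 90% purity, whereas unadapted cells tend to stop at 50–65%, even with extra FGF2. This is known for only one line, and albumin is merely a candidate explanation. So grow part of the stock in E8 for three passages, although no minimum is established. Induce it beside the original culture with 25 ng/mL FGF2, and compare them on day 7 before you book the sorter.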